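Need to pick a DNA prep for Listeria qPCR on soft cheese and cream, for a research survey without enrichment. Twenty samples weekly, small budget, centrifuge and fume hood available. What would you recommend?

I'd pellet the bacteria, bead beat, and extract with CTAB and chloroform, which is cheap and handles fat well.

Homogenize 10 g in 90 mL of warm 2% sodium citrate. Spin 10 mL at 8,000 g for 10 minutes, remove the fat and supernatant, and wash twice in PBS. Beat with 0.1 mm beads in CTAB buffer, digest with proteinase K at 56°C for an hour, extract with chloroform, precipitate with isopropanol and glycogen, wash in 70% ethanol, and dissolve in 50 µL.

Include a blank and an internal amplification control. If inhibition survives 1:5 dilution, switch to a food DNA column kit.

Expect detection around 100 to 1,000 cells per gram, and check with spiked samples. Contamination is often lower, so negatives won't establish absence, and dead cells also amplify.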